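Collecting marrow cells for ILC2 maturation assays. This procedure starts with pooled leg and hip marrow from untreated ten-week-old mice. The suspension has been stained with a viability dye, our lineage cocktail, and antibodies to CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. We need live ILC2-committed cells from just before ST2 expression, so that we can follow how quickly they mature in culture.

Developing ILC2s lose α4β7 as IL17RB appears, but retain IL18Rα until after ST2 is expressed. Gating for α4β7⁺ or IL18Rα-low cells therefore sends most late precursors to waste.

1. Gate live Lin⁻ CD127⁺ CD135⁻ singlets to clear away mature lineages and earlier lymphoid progenitors. Draw boundaries from fluorescence-minus-one tubes, since background easily contaminates rare populations.
2. Leave α4β7 ungated, even in inherited templates. This does the most to protect your yield.
3. Choose ST2⁻ IL18Rα⁺ cells to exclude ILC2s. Do not substitute CD25 for ST2, because about 5% of ILC2s would slip through.
4. Sort the PD-1⁻ IL17RB⁺ quadrant, as cells still bearing PD-1 belong to earlier stages.
5. Overlay α4β7 to check the staging. It should be low on your cells and high on PD-1⁺ IL17RB⁻ progenitors.
6. Plate on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml) to check their fate. Expect mainly CD25⁺ ICOS-high progeny on day five.

Evidence for this stage order is still thin, and claims that every cell is committed need clonal cultures.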